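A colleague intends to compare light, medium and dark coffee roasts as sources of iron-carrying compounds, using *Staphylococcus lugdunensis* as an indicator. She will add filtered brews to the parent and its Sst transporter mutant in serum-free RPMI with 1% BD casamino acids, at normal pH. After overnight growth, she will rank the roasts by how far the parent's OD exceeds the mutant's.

These two strains differ in this medium before any coffee is added. The parent gets iron through Sst without a supplied ligand and grows well, while the mutant often fails. Her ranking could therefore give plain water a high score, and a useful brew might add little to a parent that is already thriving.

I recommend two changes. First, she should add 0.05% heat-inactivated horse serum to withhold iron, then adjust that amount for a single lot of casamino acids. The right level leaves both strains unable to grow without ligand, allows both to grow with excess FeCl₃, and lets 50 µM norepinephrine rescue the parent alone. Those three controls belong on each plate.

Second, she should score each strain against itself, as OD with coffee minus OD without it. Cell-free wells of each brew will correct for its color.

Once the controls pass, she should rank the roasts by the parent's gain, crediting Sst only where the mutant shows no corresponding gain.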